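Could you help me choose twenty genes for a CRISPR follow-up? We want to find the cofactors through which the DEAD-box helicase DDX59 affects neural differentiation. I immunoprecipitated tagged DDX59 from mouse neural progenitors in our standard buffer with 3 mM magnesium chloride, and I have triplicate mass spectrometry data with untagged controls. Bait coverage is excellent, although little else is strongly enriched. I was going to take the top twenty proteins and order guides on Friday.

Hold the order. Your ranking favors whatever stayed on the beads, and cofactors released during ATP turnover may be missing altogether. Rebuild the list first.

Keep your bait full-length and wild type. A motif II E→Q substitution is no guaranteed fix, because it can reduce partner recovery even when RNA stays clamped.

Split fresh cells among three buffers. In the first, exchange magnesium for 1 mM EDTA and leave out ATP, aiming to freeze existing complexes. Give the second 5 mM magnesium acetate, and the third magnesium plus ATP or AMP-PNP. Capture for an hour at 4°C, then wash each three times in its own buffer.

Check bait-specific bands on a silver-stained gel, because chelation has a short track record and disrupts metal-dependent assemblies. Send material with and without nucleotide for mass spectrometry, as it can be essential for one cofactor and remove another.

Rank hits against buffer-matched controls and draw candidates from both lists. Confirm them by reciprocal endogenous immunoprecipitation and purified-helicase pull-downs, and then order your guides.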